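Adding an unresponsive region to a responsive one makes a sharp change look mild. Microbiologists risk this when they dissolve all the biofilm stain in a well. A thick ring at the waterline can obscure increased growth on the bottom, which becomes apparent when the two are inspected separately.

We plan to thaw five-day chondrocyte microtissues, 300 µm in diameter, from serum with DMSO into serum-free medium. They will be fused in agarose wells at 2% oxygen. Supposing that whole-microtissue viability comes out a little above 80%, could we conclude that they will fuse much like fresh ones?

That percentage also lumps regions together, and so can disguise severe local loss as mild general loss. The core stands for the ring, and the surface for the bottom film. About 81% would survive the destruction of the entire outer 10 µm, so we might approve tissue with no living cells at its joints.

We could not draw that conclusion. Immediate dilution into serum-free medium can kill the surface, presumably by abruptly lowering protein osmotic pressure, and produces enduring seams deficient in glycosaminoglycan. Use confocal imaging to see where the dead cells lie. To protect them in the next thaw, wash each 1 mL vial in 10 mL of warm, DMSO-free medium with 90% serum. Spend five minutes at 50% serum and five at 10% before washing into serum-free medium.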